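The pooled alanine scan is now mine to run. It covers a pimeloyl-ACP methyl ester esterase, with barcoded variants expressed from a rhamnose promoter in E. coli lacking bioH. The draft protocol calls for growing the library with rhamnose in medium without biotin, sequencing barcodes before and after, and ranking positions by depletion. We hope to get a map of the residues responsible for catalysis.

A barcode declines only if its cells fall behind. Since a trace of biotin supports full growth, a heavily expressed variant with almost no activity could hold its share of the pool. Deeper sequencing would not fix that, so choosing the expression level comes first.

I will test wild type and empty vector separately in glycerol minimal medium with 0.1 U/mL avidin, starting at zero rhamnose. The lowest dose giving good wild-type growth and no vector growth, ideally none at all, becomes my main selection. I will also carry an induced pool and a pool with biotin and no avidin.

For each variant I will calculate log2(final frequency/starting frequency) and subtract the wild-type value. Variants depleted at low expression but retained with biotin are my candidates. Recovery under rhamnose leaves them on the list, since even a nucleophile knockout might recover. If nothing is depleted, I will lower expression further and retest the controls. Folding mutants will appear too, so final assignments require purified enzymes compared over several dilutions.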